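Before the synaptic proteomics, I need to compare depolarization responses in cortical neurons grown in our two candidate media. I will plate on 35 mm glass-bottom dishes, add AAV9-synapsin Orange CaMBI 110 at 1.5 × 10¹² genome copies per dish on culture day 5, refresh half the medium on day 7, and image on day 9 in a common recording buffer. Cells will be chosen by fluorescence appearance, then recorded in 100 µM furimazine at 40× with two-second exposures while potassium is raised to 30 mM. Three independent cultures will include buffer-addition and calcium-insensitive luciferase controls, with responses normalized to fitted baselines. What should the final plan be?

A smaller normalized response in one medium could mean less calcium entry, but I would see the same thing if those neurons simply rested at higher calcium. CaMBI 110 is half saturated near 110 nM, so it will be partly occupied at rest, and 30 mM potassium may well push it to its ceiling. Fold change would then mostly reflect where each cell started. Equally, two quite different calcium rises could look identical. I think this is a substantial risk, and none of my controls would expose it.

Other explanations are better covered. Buffer addition reveals mixing artifacts, while the calcium-insensitive luciferase and fitted baselines should account for furimazine decay and direct effects of potassium on light output. The common recording buffer removes immediate effects of medium composition. Two-second exposures will miss individual spikes but should capture sustained depolarization.

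My viral dose is high and four days of expression is short, so the media could yield different sensor levels. Normalization cancels brightness itself, though it cannot undo calcium buffering by abundant sensor. Choosing cells by appearance could also give me heavily loaded or stressed neurons in one medium and ordinary ones in the other. I am less sure this will matter, but the orange fluorescence offers an essentially calcium-independent way to match expression.

I will keep the culture and imaging schedule, choose cells on coded dishes within one fixed fluorescence range, and end each recording with ionomycin in high calcium, with furimazine still present, starting with the first culture. If potassium responses stay clearly below that ceiling, I will compare the media using both baseline and peak as fractions of it. If they reach it, I will conclude only that the neurons respond, and will not use peak amplitude to choose the proteomics medium.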